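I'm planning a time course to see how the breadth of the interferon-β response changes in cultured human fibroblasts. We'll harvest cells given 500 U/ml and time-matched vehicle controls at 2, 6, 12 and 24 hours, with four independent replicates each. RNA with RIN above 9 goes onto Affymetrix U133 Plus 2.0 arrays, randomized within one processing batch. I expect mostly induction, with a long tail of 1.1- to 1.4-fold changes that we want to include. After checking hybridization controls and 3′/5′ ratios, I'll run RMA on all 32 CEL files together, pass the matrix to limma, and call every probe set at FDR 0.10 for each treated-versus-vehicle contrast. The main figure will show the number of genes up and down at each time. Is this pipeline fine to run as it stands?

Time-matched vehicles take care of culture drift, and good RNA randomized within one batch leaves little room for processing to mimic treatment. Four replicates will miss some 1.1-fold changes, but limma suits that sample size, and FDR 0.10 is defensible for describing detectable breadth. Redundant probe sets are routine bookkeeping when you count genes.

The harder issue is that you expect a broad, mostly one-directional response and want to count very small changes. RMA includes quantile normalization, which forces every array to have the same intensity distribution. If interferon really shifts a substantial part of that distribution upward, normalization will shrink the induction and push unchanged genes downward. That hardly matters for tenfold effects, but 1.1-fold is only about 0.14 log2 units. A shift shared by all four replicates could pass limma, and FDR control does not protect against biased input. Your figure could then show a convincing wave of repression, peaking with induction, that was partly created by normalization.

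Whether this matters depends on how much of the transcriptome responds, which is what you are trying to measure. A few hundred induced probe sets among roughly 54,000 might distort little, while several thousand could distort the counts considerably. Your quality checks cannot decide it, because hybridization controls are added after labeling and 3′/5′ ratios report integrity. Boxplots after RMA will look aligned by construction.

The same CEL files allow a cheap comparison. Summarize them without quantile normalization, then normalize on a broad set of expressed reference genes, spanning the intensity range and chosen beforehand as unlikely to respond to interferon. If those genes sit consistently below zero in the standard RMA contrasts, and many down calls vanish when you anchor on them, the apparent repression is suspect. The references are imperfect too, but they do not require the whole distribution to stay fixed.

I am confident in the experimental design, but would not draw the main figure from standard RMA alone. Run both normalizations, keep RMA if the up and down calls largely agree, and otherwise plot the reference-based counts, marking how many depend on the method.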